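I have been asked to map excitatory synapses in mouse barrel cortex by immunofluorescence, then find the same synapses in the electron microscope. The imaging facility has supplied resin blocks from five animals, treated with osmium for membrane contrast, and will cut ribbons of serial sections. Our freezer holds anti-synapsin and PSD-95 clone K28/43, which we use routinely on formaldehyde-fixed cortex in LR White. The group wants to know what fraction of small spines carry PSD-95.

Each fluorescent punctum arises where antibody binds the section surface, and a monoclonal depends on a single epitope staying recognizable. New processing can therefore ruin one clone while sparing its siblings from the same immunization. For me, the deciding detail is osmium. After it, K28/43 labels densely and nonspecifically, so I could score spines as positive on background alone.

My main job is to choose the clone afresh on these very blocks. I will request K28/38, K28/74, K28/86 and K28/91, which tolerate osmium, and ask about archived siblings if those disappoint. Protocol changes can wait, since weaker fixation can compromise other targets and removing resin would damage the ultrastructure we need.

Four candidates can go straight onto brain. If I end up with dozens, I will transfect about half of a COS-1 culture with PSD-95 and a marker, wait three days, then pellet, fix and embed the cells like our tissue, osmium included. I will stain 400 nm sections in 96-well plates, score selective labeling of marked cells from 0 to 4, and keep clones reaching 2, accepting that I may lose a few usable ones.

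Next I will titrate each candidate on serial 70 nm sections from several of our animals, alongside synapsin and an independent PSD-95 antibody. I want puncta that generally persist through two or more sections, sit beside synapsin, and stay out of nuclei and inhibitory synapses. I must exclude autofluorescent lipofuscin.

With synapses defined by the reference marker, I will rank clones on both synapses detected per unit volume and synapses detected divided by all the clone's puncta. That ratio will expose a clone that merely sticks everywhere. If labeled synapses seem unexpectedly scarce, I will repeat the count with a second clone before calling it biology.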